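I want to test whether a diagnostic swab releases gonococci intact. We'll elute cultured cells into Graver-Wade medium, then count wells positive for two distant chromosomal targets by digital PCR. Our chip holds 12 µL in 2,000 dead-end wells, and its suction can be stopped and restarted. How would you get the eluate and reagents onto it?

Inhibition by the elution medium needn't trouble you, as Graver-Wade is PCR-compatible. Think instead about where a delicate particle first touches something that can dissolve it. In bulk liquid its parts drift apart, while in a tiny chamber they remain countable as one. Cells ruptured in a shared tube would tend to drop out of your count, and the swab would take the blame.

Because PCR mix can rupture gonococci, arrange for them to meet it only inside the wells. Even a hurried premix allows some earlier contact. Dilute the eluate in fresh medium to roughly 250 colony-forming units per 2.5 µL, and draw in that volume alone. Restart the suction to add 8 µL of cell-free mix, prepared with 5 µL of 2x master mix. Cover immediately with oil, then cycle, starting with 10 minutes at 95°C.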